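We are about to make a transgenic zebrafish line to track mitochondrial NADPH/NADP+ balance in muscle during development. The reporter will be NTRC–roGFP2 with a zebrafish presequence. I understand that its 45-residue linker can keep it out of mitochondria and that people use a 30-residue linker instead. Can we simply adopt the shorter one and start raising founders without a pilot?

Make the shorter linker your first choice, but do the pilot. It is known to deliver this sensor to HeLa mitochondria with the human cytochrome c oxidase subunit 8 presequence, and to leaf chloroplasts with a pea transit peptide. You are changing both the host and the peptide.

Nor does the explanation guarantee success. The longer fusion probably fails at import, but the two linkers differ in sequence as well as length, so 30 residues is not a universal safe size. Failure could be easy to overlook, because in human cells the misplaced sensor still glows, from the cytosol.

Express the 30- and 45-residue versions transiently in embryos, adding a shorter third one if convenient. Hold the vector and presequence fixed, and image muscle fibers against a mitochondrial marker. If neither localizes, try trimming the linker before changing its composition or the presequence, and recheck the NADPH response of any new length.

Raise founders once you have seen your chosen construct in muscle mitochondria.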